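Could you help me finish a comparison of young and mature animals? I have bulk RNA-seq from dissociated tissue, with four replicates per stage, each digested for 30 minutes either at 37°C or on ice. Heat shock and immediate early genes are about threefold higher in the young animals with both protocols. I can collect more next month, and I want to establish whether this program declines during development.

Concluding that now could mistake a stage-dependent reaction to digestion for developmental regulation. Ice slows transcription, but heat shock genes can still switch on, along with cold-specific ones. The size of this bias is poorly established, so replicate the following for each stage and temperature.

1. Most importantly, dissociate for 30 minutes in 10 mM 4-thiouridine, shielded from light.
2. Run unlabeled dissociations to assess background and effects of the label. Where feasible, also label intact animals for 30 minutes and homogenize them.
3. Alkylate extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Quench with DTT and sequence.
4. Count T-to-C conversions at base quality 20 or higher, masking positions with over 25% mismatches or fewer than ten reads.
5. Divide each gene's conversions by its reference T bases sequenced. Flag rates at least five standard deviations above the mean across genes.

Flagged genes with low rates in both controls point to the procedure. Those also highly labeled in intact animals may just turn over rapidly. This will not reveal earlier stress, RNA degradation or selective cell loss.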